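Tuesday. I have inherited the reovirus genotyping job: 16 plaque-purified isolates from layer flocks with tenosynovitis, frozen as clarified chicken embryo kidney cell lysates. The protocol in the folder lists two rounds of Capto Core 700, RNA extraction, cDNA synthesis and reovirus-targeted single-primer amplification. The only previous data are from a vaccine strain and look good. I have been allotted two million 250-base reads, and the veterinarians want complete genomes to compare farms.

Most people would follow the folder and pool according to the vaccine data. I shouldn't, since adapted strains can look far cleaner than field isolates. Bulky host RNA probably slips past the resin's 700 kDa cutoff, and the primer won't exclude it. I'd likely get around 2% virus.

What would that cost me? For 200× depth I need 200 × 23,500 / (250 × passing fraction × viral fraction) reads. Assuming two-thirds pass, that is 1.4 million per isolate, and I have 125,000.

So the essential change is removing rRNA before reverse transcription. After resin and extraction, I'll bind DNA probes to chicken 18S, 28S and mitochondrial RNAs, then use RNase H, DNase I and beads, in that order. Benzonase would add little. For plaque-purified material, 50% viral is then a reasonable assumption, which means 56,000 reads each.

That expectation comes from few isolates, so I'll pilot three of mine and map them to host and virus. Each final assembly must show ten well-covered segments totaling about 23.5 kb.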